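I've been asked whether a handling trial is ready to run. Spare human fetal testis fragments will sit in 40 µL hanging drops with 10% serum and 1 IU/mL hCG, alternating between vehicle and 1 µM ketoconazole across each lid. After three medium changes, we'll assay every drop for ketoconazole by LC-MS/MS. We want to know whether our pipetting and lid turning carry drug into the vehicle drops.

I pause at the pairing of something that drives a pathway with something that partly blocks it, since the first can cancel the visible effect of the second. hCG can obscure ketoconazole's lowering of testosterone, probably in that way. Experience varies between labs, so for a deficiency experiment I'd give hCG its own arm and verify suppression.

Could that change this answer? It would have to reach my conclusion through steroid output, and I'm measuring the drug itself. The treated fragments may well go on making plenty of testosterone, but that can't move ketoconazole from one drop to another. Any drug in a vehicle drop, above the assay blank, means contamination.

The plan is ready. I'll run it as written, with hCG left in.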